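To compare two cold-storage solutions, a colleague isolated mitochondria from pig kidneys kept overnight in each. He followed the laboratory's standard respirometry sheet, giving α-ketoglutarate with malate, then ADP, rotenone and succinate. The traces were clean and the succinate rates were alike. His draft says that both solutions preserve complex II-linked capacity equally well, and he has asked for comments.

**Review:** The match could reflect inhibition in both groups. Even after rotenone, α-ketoglutarate can depress succinate respiration enough to hide a difference, probably by favouring oxaloacetate, which blocks complex II. Glutamate removes oxaloacetate. Repeat the comparison starting with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate, and judge the solutions on those rates. The evidence comes from mouse brain, so check kidney by running both mixtures on each preparation and calculating 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). Meanwhile, withhold the claim of equal preservation.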